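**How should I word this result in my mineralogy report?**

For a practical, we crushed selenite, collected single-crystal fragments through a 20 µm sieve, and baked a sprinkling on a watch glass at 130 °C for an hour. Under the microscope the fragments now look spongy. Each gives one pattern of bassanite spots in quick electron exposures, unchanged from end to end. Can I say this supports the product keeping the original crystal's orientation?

**Best answer:** Yes, write that it supports inherited orientation. The troublesome case is gypsum baked in lumps a millimetre or two thick, whose interiors end up randomly oriented, probably through dissolution in water that cannot get out. Your sieving came before the baking, so the fragments were small enough to vent freely, and no further preparation is needed. One former crystal giving one product pattern throughout its porous body is just what inheritance predicts. Include the grain size and heating conditions in your conclusion.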